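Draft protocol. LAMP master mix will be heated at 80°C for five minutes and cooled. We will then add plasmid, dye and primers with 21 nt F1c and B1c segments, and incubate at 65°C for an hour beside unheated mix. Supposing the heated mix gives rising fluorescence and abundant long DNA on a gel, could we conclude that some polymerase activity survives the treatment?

Comments. The fold-back segments are as long as free primers, which is probably more than self-pairing requires. Such stems can slow LAMP or encourage primer-derived products, and trimming both to 12-17 nt often helps when signal must indicate a target.

Here, however, signal need only indicate working enzyme. False products require polymerase just as true ones do, so abundant new DNA of either origin supports your conclusion. Keep the primers as drafted.

1. Heat and cool the mix, then add the remaining components.
2. Incubate it alongside the unheated mix, and run the gel.
3. If the heated mix makes abundant DNA, report that inactivation is incomplete.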